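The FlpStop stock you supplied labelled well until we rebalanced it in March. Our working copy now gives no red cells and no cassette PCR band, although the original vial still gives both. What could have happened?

Most likely, the chromosome carrying the cassette was lost during the March rebalancing. Losing both the labelling and the PCR band points to missing DNA, and the original vial shows that the allele and your assays work.

The easiest way for this to happen is to keep the wrong progeny class, for instance by misreading a marker or using a female that wasn't a virgin. The resulting stock can look perfectly balanced. Next is recombination: if the insertion passed through a female without an effective balancer, it could have separated from a linked marker you were following. A swapped or contaminated vial is the other common possibility. If Flp was present in the crosses, germline inversion could also remove an orientation-specific band, but I would then expect red cells wherever GAL4 is active.

To check, run single-fly PCR on about ten flies from the working copy, with original flies as positive controls and an unrelated genomic amplicon to confirm DNA quality. Use primers within tdTomato, which work in either orientation. If all ten are negative, treat the cassette as lost. A mixture means that the stock is still segregating, while uniform positives would justify checking the orientation and insertion junctions. Your March cross records may reveal the faulty step.

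In any case, I would rebuild from the original vial, after expanding it into two backups. Cross single males to virgin balancer females in five or so separate vials, then genotype each father once larvae appear. Keep the insertion over a balancer whenever it passes through a female, and keep Flp out of the stock. For an X-linked insertion with inviable males, start from balanced females instead. Confirm each finished line by PCR and a test cross to your usual GAL4 and Flp.

Recheck any experiments done with the working copy since March, because those flies may have had no conditional allele at all.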